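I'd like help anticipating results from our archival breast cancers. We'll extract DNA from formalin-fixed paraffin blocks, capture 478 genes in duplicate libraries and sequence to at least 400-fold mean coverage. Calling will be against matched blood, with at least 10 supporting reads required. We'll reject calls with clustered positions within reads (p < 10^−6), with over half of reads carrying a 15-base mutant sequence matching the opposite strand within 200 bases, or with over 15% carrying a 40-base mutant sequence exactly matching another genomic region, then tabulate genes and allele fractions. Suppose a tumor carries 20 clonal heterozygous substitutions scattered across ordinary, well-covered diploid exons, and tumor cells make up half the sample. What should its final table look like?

A clonal heterozygous substitution in a diploid region occupies one of two copies in each tumor cell. With tumor cells making up half the sample, one copy in four is mutant. At 400-fold coverage that gives about 100 supporting reads, ten times your threshold, while the matched blood should show the reference allele.

Might the artifact filters remove some of these real mutations by chance? True variants fall at varied positions within independently broken fragments, so they should very rarely meet a clustering threshold of one in a million. The opposite-strand rule targets hairpin artifacts from fixed DNA. There are about a billion possible 15-base sequences and only a few hundred nearby positions, so a chance match has a probability of roughly one in 100,000 or less per site, even allowing for several overlapping windows. An exact 40-base match elsewhere essentially requires a repeat, pseudogene or close paralog.

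Real genomes contain more inverted repeats and duplications than random sequence does, but losing a meaningful share of your calls would require the mutations to be concentrated in such places. Yours are scattered through ordinary exons, so the expected loss is well below one of the 20. Meanwhile, formalin-induced C-to-T changes usually occur at low fractions and seldom recur in both libraries.

Sampling alone gives a standard deviation of about two percentage points at 400 independent reads, with somewhat more spread where the archival DNA yields fewer unique molecules.

The final table should therefore list all 20 substitutions under their respective genes, present in both libraries and absent from blood, with allele fractions centered on 25% and mostly between about 20% and 30%.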